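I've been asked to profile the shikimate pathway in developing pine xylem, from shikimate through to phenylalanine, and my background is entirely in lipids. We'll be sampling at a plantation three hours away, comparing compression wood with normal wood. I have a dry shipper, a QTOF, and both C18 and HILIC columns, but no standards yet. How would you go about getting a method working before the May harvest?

I'd build a targeted HILIC method with alkaline extraction, since arogenate becomes phenylalanine even in unbuffered extracts.

1. Order shikimate, shikimate 3-phosphate, chorismate, prephenate, phenylalanine, tyrosine and labelled phenylalanine now. Add quinate, which is abundant in conifers. Arogenate is hard to source, so expect tentative identification.
2. Start in negative mode with 10 mM ammonium acetate, pH 9 if your column allows, running 90 to 40% acetonitrile. Arogenate also gives phenylalanine's ion (m/z 164.071), eluting later, so resolve them. Keep C18 as a fallback for aromatic amino acids.
3. Extract 30 to 40 mg frozen powder in 400 µL ice-cold 2:1 methanol:chloroform for an hour. Per 175 µL supernatant, add 75 µL chloroform and 135 µL cold 1% 2-amino-2-methyl-1-propanol, pH 10. Freeze-dry the upper phase and redissolve in 100 µL 80% methanol with 1 mM NaOH. Chorismate and shikimate 3-phosphate need separate extraction, so try cold 80% methanol.
4. Check spike recovery, ion suppression and overnight stability on practice xylem by April. Conversion in pine is uncertain, so compare with plain water and no NaOH, looking for higher phenylalanine and lower arogenate.
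5. Rehearse peeling, scraping and immediately freezing xylem, bringing liquid nitrogen and the charged shipper for transport. Sample at least six trees per group, including upright controls, since opposite wood isn't normal wood.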